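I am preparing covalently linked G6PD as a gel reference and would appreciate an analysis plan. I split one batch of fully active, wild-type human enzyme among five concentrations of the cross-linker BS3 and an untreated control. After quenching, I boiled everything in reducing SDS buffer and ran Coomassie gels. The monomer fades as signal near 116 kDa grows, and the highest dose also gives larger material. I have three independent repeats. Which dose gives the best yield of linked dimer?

Your dimer bands arise because BS3 joins neighboring subunits covalently, so they stay together when the protein unfolds. Their intensity reports the product you want.

Extra G6PD dimer can be a warning in a different experiment, where variants are loaded without cross-linking, heat, SDS or reductant. There, functional enzyme mostly separates into monomers, while protein with impaired structural NADP+ binding can remain as a slow, dysfunctional dimer. Experience with that pattern differs among labs, and you should check it against activity if you ever run such samples. Your lanes all contain the same wild-type batch, boiled in reducing SDS, so differences in noncovalent dimer survival play no part. Go ahead with the usual yield calculation.

1. Use unsaturated scans and confirm that your loading falls within the stain's linear range.
2. Inspect the untreated control, which should be essentially all monomer.
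3. Box the monomer, the whole dimer region and all larger material, keeping the boundaries consistent across lanes. Links at different positions can broaden the dimer band, so include its full width.
4. Subtract local background and calculate yield as dimer / (monomer + dimer + larger species).
5. Compare total lane signals and look at the wells. Aggregates that never enter the gel can make the calculated yield look too high.
6. Plot the mean and standard deviation of the three repeats against BS3 concentration.
7. Choose the dose with the highest dimer yield. If neighboring doses perform similarly, take the lower one to limit unwanted modification.

Repeat that condition at preparation scale, keeping protein concentration, buffer, time and temperature the same, and run an aliquot to confirm the yield. For your gel reference, a larger dimer fraction simply means a more successful reaction.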